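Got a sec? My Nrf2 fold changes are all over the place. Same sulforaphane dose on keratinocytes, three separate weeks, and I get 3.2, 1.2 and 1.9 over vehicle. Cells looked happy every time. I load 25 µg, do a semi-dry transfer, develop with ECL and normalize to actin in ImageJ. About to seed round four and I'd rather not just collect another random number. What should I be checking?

My best bet is that your vehicle baseline is moving. Basal Nrf2 is faint and sensitive to confluence, feeding and handling, so small changes there swing the ratio even in happy cells. Before seeding, run all three weeks' lysates on one gel, if you still have them. If the folds converge, the blotting is responsible. If they still differ, you can see whether the vehicle or treated samples moved.

If it's the vehicle, seed by count, use a narrow passage range and treat at about 70% confluence. Feed the day before and spike in the drug without changing the medium, matching DMSO at 0.1% or less. If it's the treated samples, use fresh single-use sulforaphane aliquots and fix the harvest time, with four hours a sensible start. Nrf2 turns over in roughly 20 minutes, so rinse in cold PBS and lyse immediately in the dish with SDS buffer.

On the blotting side, actin is often saturated at 25 µg, so normalize to total protein instead. Use unsaturated digital exposures, and include a twofold dilution series of treated lysate to check linearity. Make sure you're measuring the right band, too. Nrf2 runs at about 95 to 110 kDa despite its predicted 68, and some antibodies see a nonspecific band very close by. Four hours of 10 µM MG132 gives a useful positive control, and siRNA settles any doubt. If staining the gel shows protein left at that size, lengthen the transfer or go wet.

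For round four, I'd run triplicate wells and freeze aliquots of pooled treated lysate to put on every gel. If the vehicle band is barely above background, report signals relative to that pool, because dividing by nearly nothing will always be noisy. Seed a spare plate for NQO1 and HMOX1 qPCR at about six hours as well. If those rise consistently, your treatment is reproducible and you have a sturdier readout to fall back on.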